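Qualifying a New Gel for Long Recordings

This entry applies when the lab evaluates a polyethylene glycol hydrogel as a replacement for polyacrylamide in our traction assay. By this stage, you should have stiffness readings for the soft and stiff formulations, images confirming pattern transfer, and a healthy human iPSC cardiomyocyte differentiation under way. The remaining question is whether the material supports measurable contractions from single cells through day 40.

1. Keep cells in their lactate purification medium from about day 12 to day 40, without glucose recovery. Use glucose-free RPMI 1640 with glutamine, B27 (with insulin) and 4 mM sodium DL-lactate. Restored glucose boosts size and force at day 20 but hastens weakening and death, especially on stiff gels, so a good material could be wrongly rejected.
2. Replate around day 17, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement to aid survival. Remove both after 24 hours, then feed every other day.
3. Mark at least three times as many cells as you need, because most will be lost. Stiff formulations need more, as determined by a pilot.
4. Record on days 20, 30 and 40 at 1 Hz. Verify capture, since cells on stiff gels can outpace the stimulator.
5. Report retention with the geometric mean of each cell's force relative to day 20, because selective loss flatters averages.
6. Carry glucose controls to day 40 on each formulation. Other labs report mixed outcomes, and experience on polyacrylamide may not transfer.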